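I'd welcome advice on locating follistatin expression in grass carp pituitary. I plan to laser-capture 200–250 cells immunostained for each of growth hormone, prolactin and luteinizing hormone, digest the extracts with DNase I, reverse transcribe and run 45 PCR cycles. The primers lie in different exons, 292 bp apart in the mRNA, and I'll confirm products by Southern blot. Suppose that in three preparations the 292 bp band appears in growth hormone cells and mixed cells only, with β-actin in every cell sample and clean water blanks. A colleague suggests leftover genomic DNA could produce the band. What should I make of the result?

Take it as good evidence that growth hormone cells express follistatin mRNA, with none detectable in prolactin or luteinizing hormone cells under these conditions.

Genomic DNA does not explain this band. Forty-five cycles could certainly amplify a trace that survived DNase, but your primers lie in different exons, so a genomic template would include the intervening intron and give a longer product, or none. A 292 bp product is the size of the spliced message, and the Southern blot confirms that it is follistatin. The pattern agrees with this. All three cell types carry the same genome and were processed alike, so residual DNA would have no reason to appear in growth hormone cells and spare the other two in three separate preparations.

The β-actin signal shows that the negative samples contained amplifiable material, the clean water blanks argue against reagent contamination, and the mixed cells should be positive because they include growth hormone cells. You can report somatotrophs as the site of follistatin expression among the three cell types tested.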